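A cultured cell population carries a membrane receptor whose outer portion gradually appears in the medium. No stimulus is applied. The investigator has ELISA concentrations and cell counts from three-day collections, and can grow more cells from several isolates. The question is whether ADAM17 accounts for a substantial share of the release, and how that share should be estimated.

Most people would first add BB-94 or GM6001 and dismiss ADAM17 if release continued. To see why that fails, consider what the ELISA adds up.

Let A be the ADAM17-dependent release rate per cell and B the rate from all other routes. With steady rates and a stable product, the amount per cell after time t is S = (A + B)t. A treatment that removes a fraction e of the ADAM17-dependent release gives a fractional reduction of

R = e × A ÷ (A + B).

A small R can thus mean either a small contribution or a small e. In multi-day constitutive shedding, these drugs can leave most ADAM17-dependent release running despite high concentrations and daily renewal. Blocking a brief, stimulated burst of another substrate does not establish e for this one. The deciding treatment must therefore be lasting and verifiable, which leads to stable knockdown.

Introduce two independent lentiviral ADAM17 shRNAs, with untransduced, empty-vector and non-targeting controls. Begin at one infectious unit per cell with magnetic assistance. Wait 48 hours, select for 48 hours in puromycin (about 1.2 µg/ml, set by kill curve), and rest the cells for 48 hours. Collect fresh medium over 72 hours, verifying depletion by western blot before and after. From at least three biological replicates and two isolates, compute R = 1 − (S with knockdown ÷ S with non-targeting shRNA).

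For independent support, compare separate TIMP-1, TIMP-2 and TIMP-3 adenoviruses with empty virus. ADAM17 predicts inhibition by TIMP-3 only, although that pattern is not unique to it. Titrate the dose and assay caspase-3, because TIMP-3 can kill cells.

Reduction by both shRNAs establishes dependence without proving direct cleavage. Exclusion requires strong depletion and an R near zero whose confidence interval rules out a meaningful effect. Poor depletion or conflicting shRNAs leave the question open. How widely the drugs mislead is uncertain, so compare their R with the knockdown value in your own system.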